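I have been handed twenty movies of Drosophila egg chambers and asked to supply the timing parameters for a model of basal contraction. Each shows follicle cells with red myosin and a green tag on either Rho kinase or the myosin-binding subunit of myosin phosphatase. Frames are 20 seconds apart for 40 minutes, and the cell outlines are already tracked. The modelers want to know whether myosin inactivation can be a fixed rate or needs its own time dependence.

The outlines make whole-cell means tempting, but those report only net recruitment to the basal plane. That works for Rho kinase. Phosphatase shifts toward the myosin patch while its basal total barely changes, so gains would cancel losses and I would wrongly hand over a constant.

Could I just trim off the junctions? If a patch covering fraction p of the cell draws protein evenly from the rest, an enclosing mask covering fraction f retains p(1 − f)/[f(1 − p)] of its amplitude. With p = 0.2 and f = 0.8, I would keep about 6%. I need a much smaller region.

1. I will register each cell on its centroid and average its myosin channel over time.
2. Using myosin alone, I will center a square on the brightest medial patch, inside its half-maximum contour and clear of junctions. It stays fixed relative to the cell, since picking bright pixels afresh can create correlations. Traveling pulses would need a region that follows them.
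3. I will extract both channels from the square and the full outline, correct bleaching, and divide each trace by its mean.
4. The first autocorrelation peak after zero gives the period. The peak of corr[myosin(t), regulator(t + τ)] gives the delay, with positive τ meaning the regulator trails. Phase is 360° × delay/period.
5. I will compare scales. Local pulses with a flat total suggest redistribution, while pulses in both suggest recruitment.

No best square size is established, so I will try several in a few cells, choose the smallest with a stable delay, and apply that rule throughout. Under redistribution, larger squares should lose amplitude and the surroundings should dim as the patch brightens. I also need an inert fluorophore to check contraction and focus artifacts, and antibody staining across pulse stages to check the tags. Then the modelers get the local phosphatase timing.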